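It is easy to conclude that aged rat brain slices have lost much of their ability to weaken synapses. Four hours after cutting, they respond far less than younger adult slices. By six hours they have nearly caught up, possibly through changes in resting calcium.

Morpholinos, which make cells skip an RNA segment, invite a similar error in lab-grown retina. Read within days, as in flat cultures, they seem ineffective, yet their action builds for weeks, perhaps because entry is slow. In both cases, an early deadline records lateness as inability.

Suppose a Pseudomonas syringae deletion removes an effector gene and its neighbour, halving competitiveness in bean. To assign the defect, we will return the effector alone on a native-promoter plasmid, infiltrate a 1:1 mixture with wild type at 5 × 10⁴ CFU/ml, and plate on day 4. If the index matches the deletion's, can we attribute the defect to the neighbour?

This inference also depends on a single early negative, which cannot separate slow from incapable. The complemented strain corresponds to the aged slice or treated retina, and day 4 to the premature reading, though no shared mechanism is implied. We could credit the wrong gene.

Plasmid rescue in bean can trail the defect considerably, being absent on day 4, partial at best on day 7 and apparently full on day 14. Few effectors have been timed, so follow the whole course.

1. Inoculate enough plants for all three days, with day 14 designated as primary.
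2. Compete the uncomplemented deletion in parallel, using at least three replicates in each of three experiments.
3. Compare log competitive indices with confidence intervals, confirming that the deletion stays attenuated.
4. If rescue is still missing on day 14, check plasmid retention and cost, then test the neighbour directly.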